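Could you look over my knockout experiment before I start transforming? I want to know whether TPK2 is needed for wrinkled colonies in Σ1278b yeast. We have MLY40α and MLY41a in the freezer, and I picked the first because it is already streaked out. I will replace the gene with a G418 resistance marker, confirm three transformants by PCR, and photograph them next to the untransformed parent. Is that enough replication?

The parent matters more than the replication. Use MLY41a, after sequencing RIM15 to confirm it is intact. Although supposedly congenic, MLY40α carries the RIM15 nonsense change 1216G>T. It still wrinkles well, but loses far more structure when TPK2 or MGA1 is deleted. All three transformants would be double mutants, and your control would lead you to blame TPK2 alone.

Compare the new knockouts with MLY41a itself, and expect a weak effect at most. Avoid comparing across mating types, since MATα colonies in this lineage are slightly simpler regardless of RIM15.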